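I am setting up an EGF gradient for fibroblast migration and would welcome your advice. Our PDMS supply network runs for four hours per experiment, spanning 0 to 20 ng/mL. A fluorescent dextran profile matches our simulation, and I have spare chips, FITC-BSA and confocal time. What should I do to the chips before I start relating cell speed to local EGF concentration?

Block the supply walls, since PDMS can remove protein while dextran passes normally. In the hood, dissolve 71 mg Lipidure-CM5206, an MPC copolymer, in 1 mL ethanol plus 9 mL chloroform (0.5 wt%). Pass it through briefly, avoiding cell attachment areas, and evaporate the solvent completely.

Do not omit the chloroform, because an ethanol-only coating may achieve almost nothing. Swollen PDMS probably traps the chains as it shrinks, giving blocking that tolerates ethanol rinses and sterilising heat. Validation is sparse, so confirm that FITC-BSA stains coated walls less than bare ones, then measure EGF recovery.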